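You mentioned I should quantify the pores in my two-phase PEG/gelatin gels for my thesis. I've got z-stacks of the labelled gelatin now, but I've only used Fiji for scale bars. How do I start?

Start by turning one good stack into a black and white pore mask and measuring it with Local Thickness, which comes with Fiji. It fits spheres inside the pores, so it works even when they join up. I'm assuming your gelatin forms the network and the pores are dark. If it forms droplets that become the pores, select the bright phase instead.

Open the stack through Bio-Formats and check the voxel sizes in Image > Properties. Duplicate it, dropping dim, deep slices. The measurement assumes cubic voxels, so use Image > Scale to match the xy and z spacing, then apply Process > Filters > Gaussian Blur 3D with a sigma of 1.

In Image > Adjust > Threshold, choose Otsu with the stack histogram and make the pores white. Compare the mask with the original at the top, middle and bottom, because this step matters most. If the lower pores look inflated, use a shallower stack.

Check each condition for gelatin droplets inside pores, since they count as walls and make diameters too small. Scroll through z to confirm they aren't attached struts, then paint them white in a copy of the mask for sizing, keeping the original for volume fraction. Check the corrected sizes by measuring wall to wall, ignoring droplets.

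Run Analyze > Local Thickness, then take the stack histogram, excluding background. Measure a few pores with the line tool to check whether the values are microns or pixels. Report the median diameter, spread and pore volume fraction, aiming for three to five stacks from each of three independent gels per condition.

Keep Plugins > Macros > Record open throughout, and you'll have a reusable script for the rest.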